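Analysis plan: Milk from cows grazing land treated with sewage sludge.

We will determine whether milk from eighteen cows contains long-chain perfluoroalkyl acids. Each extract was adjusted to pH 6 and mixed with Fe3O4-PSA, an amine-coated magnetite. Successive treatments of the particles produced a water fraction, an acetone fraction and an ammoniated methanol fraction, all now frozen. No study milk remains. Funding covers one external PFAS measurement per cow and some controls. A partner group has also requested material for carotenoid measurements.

The acetone fraction will be our PFAS sample and will travel in polypropylene without PTFE liners. Although anion-exchange cartridges retain PFAS through organic washes, acetone elutes them from these particles in about 30 seconds without base. Submitting the ammoniated methanol would probably measure only leftovers and risk false negatives.

Carotenoids probably share the acetone fraction. PFAS will take priority, and the partner will receive a measured portion only if our detection limits allow it.

This allocation rests on limited evidence, and sequential elution has not been directly documented. Before shipping, we will therefore put blanks and shop-bought milk, with and without a spike, through the identical sequence. Every fraction will be measured, with labelled standards added after elution so that they cannot mask losses. We will calculate absolute recovery as 100 × (found − unspiked) / added, adjusted for the aliquot.

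The other study fractions will stay frozen, and we will pay to analyse them only if the controls show an appreciable share there.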